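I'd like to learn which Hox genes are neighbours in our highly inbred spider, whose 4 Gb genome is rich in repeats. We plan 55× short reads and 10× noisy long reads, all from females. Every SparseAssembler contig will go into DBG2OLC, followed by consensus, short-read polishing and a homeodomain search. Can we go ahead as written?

Most people would worry about long-read errors spoiling the gene search, but your polishing step addresses that. I'm more concerned that every available marker is trusted as evidence of position. When a marker really represents many locations, it suggests conflicting joins, and reconstruction can stall at the conflict.

Your markers are the contigs that DBG2OLC uses to overlap long reads. Unusually deep ones are probably collapsed repeats, while shallow ones are often errors. The cluster could end up in pieces, hiding which genes are adjacent.

Filter the contigs before assembly. On a plot of depth against length, locate the single-copy band formed by the long contigs. Start by retaining 0.5 to 1.5 times its central depth, and drop anything under about 300 bp. Losing around 40% of the bases can still give a longer, more continuous assembly, since the long reads can supply the intervening DNA. Measure your gain against an unfiltered run, and use the filtered set for its consensus too.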